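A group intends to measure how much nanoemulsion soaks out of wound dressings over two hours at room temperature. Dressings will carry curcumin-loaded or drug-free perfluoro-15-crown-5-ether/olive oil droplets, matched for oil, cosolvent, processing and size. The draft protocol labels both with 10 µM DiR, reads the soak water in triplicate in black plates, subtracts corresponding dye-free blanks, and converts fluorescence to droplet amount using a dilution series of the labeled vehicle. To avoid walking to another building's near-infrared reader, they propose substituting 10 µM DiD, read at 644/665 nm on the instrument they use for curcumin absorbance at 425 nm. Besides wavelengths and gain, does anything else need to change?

What reaches the detector is far-red light from DiD in the soak water. Turning that into droplet amount requires the dye to remain with the droplets, other light to be subtracted, and the sample droplets to be as bright as those in the standard curve.

Does curcumin interfere optically? Its absorption near 425 nm and its mostly green emission lie well away from 644/665 nm, so direct absorption of the signal and bleed-through should be negligible. The corresponding dye-free blanks cover residual background, including material shed by the dressing. Dye escape is also unlikely to worsen with the swap, since DiD, like DiR, has long hydrocarbon tails and little reason to enter water during two hours at room temperature.

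Equal brightness is less secure. The curve is made from labeled vehicle, yet it will also convert readings from curcumin-loaded droplets. Does adding 10 µM dye to each guarantee the same fluorescence per droplet? Neither compound dissolves appreciably in the perfluorocarbon, so both are concentrated in the small volume of oil and interface. At such close quarters, curcumin could alter dye incorporation, aggregation or local environment, or quench it by contact. None of those requires spectral overlap, and matching oil, processing and size does not exclude them.

Would the draft reveal such an effect? The blanks contain no dye whose brightness could change, and triplicates would repeat the same bias. If loaded droplets were a fifth dimmer, identical release would appear a fifth lower, and curcumin would seem to hold droplets in the dressing. The effect may prove small, but it falls directly on the comparison of interest, and it would have been a risk with DiR too. Removing it costs only a few more wells.

The group should switch to DiD and make one further change: prepare a separate dilution series from each labeled formulation, using the batches applied to the dressings and the same soak medium, and convert each sample with its own formulation's curve.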